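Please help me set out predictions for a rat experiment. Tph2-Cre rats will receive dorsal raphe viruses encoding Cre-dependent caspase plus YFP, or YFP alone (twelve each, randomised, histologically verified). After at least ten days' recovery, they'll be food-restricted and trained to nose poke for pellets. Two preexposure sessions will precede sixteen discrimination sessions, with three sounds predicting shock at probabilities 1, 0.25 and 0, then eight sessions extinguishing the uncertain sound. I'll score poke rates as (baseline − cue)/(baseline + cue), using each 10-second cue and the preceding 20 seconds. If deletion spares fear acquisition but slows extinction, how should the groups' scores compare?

Let's anchor the scale first. With both periods expressed as rates, unchanged poking scores 0 and complete suppression scores 1, so a higher score means more fear.

Could losing serotonin neurons change appetite or activity enough to mimic a fear effect? It could shift baseline poking, but our ratio cancels proportional changes. A rat dropping from 40 to 10 pokes per minute scores 0.6, as does one dropping from 20 to 5. Trouble would mainly arise if baselines fell so low that the short windows were often empty, which is unlikely in trained, food-restricted rats and would be visible in the raw rates. A general change in how hunger competes with fear should also appear during discrimination, so it would poorly explain a gap emerging only in extinction.

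By late discrimination, we should therefore see overlapping groups, with high scores for the certain sound, intermediate scores for the uncertain sound and scores near zero for the safe sound. The uncertain score need not be 0.25, because suppression is not a direct readout of shock probability.

Both groups should then start extinction at similar uncertain-cue scores, but the YFP controls should fall towards zero faster, leaving the caspase rats with higher scores in the middle and later sessions. Purely as an illustration, both might start at 0.6, with controls reaching 0.2 while caspase rats remain at 0.4. We are predicting a group-by-session interaction during extinction, with the gap narrowing again if both groups eventually extinguish fully.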